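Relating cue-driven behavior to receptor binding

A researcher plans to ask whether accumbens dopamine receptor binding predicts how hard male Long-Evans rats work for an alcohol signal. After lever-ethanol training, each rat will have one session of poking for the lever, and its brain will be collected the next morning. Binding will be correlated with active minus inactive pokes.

Collecting brains after one session stakes the correlation on a test that can miss conditioned reinforcement, even following brief aperture habituation. Although food cues commonly work immediately, this ethanol cue yields a preference only in some later sessions, and only among sign-trackers, which engage the lever during training.

Give about four daily tests, defining the behavioral score beforehand. Since results vary across laboratories, check the timing by plotting each session's scores with confidence intervals for sign-trackers, other paired rats and unpaired controls. Move tissue collection to after the final test.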